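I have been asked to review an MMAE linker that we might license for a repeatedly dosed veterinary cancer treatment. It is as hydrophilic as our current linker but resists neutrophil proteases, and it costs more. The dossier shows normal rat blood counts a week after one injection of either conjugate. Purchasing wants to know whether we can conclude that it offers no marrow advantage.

I cannot conclude that yet. Early counts seem mainly to reflect hydrophobicity, so these linkers could tie even if resistance prevents injury that builds later. I will request vehicle and both conjugates, matched for antibody, exposure and loading at about four drugs each, given to rats at 10 mg/kg intravenously weekly for four doses. My recommendation will rest on neutrophils and reticulocytes on days 22 and 29, confirmed by terminal marrow histology. Support for this timing is limited, so I will keep a day 8 count to see whether a gap really develops late.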